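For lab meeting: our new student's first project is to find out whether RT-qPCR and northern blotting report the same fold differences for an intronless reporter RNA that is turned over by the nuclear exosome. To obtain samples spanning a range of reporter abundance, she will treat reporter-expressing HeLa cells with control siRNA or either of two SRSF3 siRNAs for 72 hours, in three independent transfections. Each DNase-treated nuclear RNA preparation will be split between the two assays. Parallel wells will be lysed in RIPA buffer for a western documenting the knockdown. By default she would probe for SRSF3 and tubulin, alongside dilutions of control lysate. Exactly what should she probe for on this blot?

I need this blot to document that the siRNAs lowered SRSF3. The project asks whether two assays agree on the same RNA, and the knockdown is only a way of spreading the samples along the abundance axis. An extra antibody would earn its place only if its result could change how I read that comparison.

The strongest case I can make is for an exosome subunit or cofactor, such as EXOSC3 or MTR4. Three days without a splicing factor could lower either one, so the reporter might rise indirectly. That would matter if she were claiming that SRSF3 recruits the exosome, but an indirectly produced fold change is just as good for comparing assays. The same goes for off-target effects and compensation by other SR proteins, since each preparation is split and both assays receive the same material.

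Could the knockdown itself make the assays disagree? Impaired decay might leave extended or truncated reporter RNAs that contain the amplicon but run outside the main northern band. That would be a real finding, but she would look for it on the northern, and no protein band would settle it. Residual DNA could also inflate the qPCR signal from an intronless reporter, but the RNA is DNase-treated, and a western says nothing about that either.

That leaves whether the blot can measure the knockdown. Tubulin would be a poor loading control for nuclei, but these are RIPA lysates of whole cells from parallel wells, so it is appropriate. For the same reason, fractionation markers here would tell me nothing about her nuclear preparations. SRSF3, at about 20 kDa, resolves well from tubulin at about 50 kDa, and the control dilutions will expose saturation and let her estimate how much protein remains.

I see no risk to her comparison that another antibody would reduce. She should probe for SRSF3 and tubulin, alongside the dilutions of control lysate, as planned.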